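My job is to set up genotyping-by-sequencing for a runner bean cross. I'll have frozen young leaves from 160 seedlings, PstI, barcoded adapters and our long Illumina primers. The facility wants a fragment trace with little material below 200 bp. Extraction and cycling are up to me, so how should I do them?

I'll be judging a mixture along a single axis, where unrelated things can coincide and inherit the obvious label. Replication assays suffer from this: DNA that resumed copying past a lesion shares a band with copies of the other strand, making restart look commoner than it is.

My obvious label would be primer dimer. If the short material really came from leaf DNA, I'd keep adjusting reagents while it went on competing with the library. In common bean, the dominant 90 bp product is most likely mitochondrial, apparently from partial primer annealing. I can only suspect that in runner bean.

So I'll first try conventional cycling on total, nuclear, chloroplast, mitochondrial and lambda DNA, and on water. If only total and mitochondrial DNA yield the peak, I'll deplete organelles with 0.5% Triton X-100, keeping the nuclear pellet after 10 minutes at 200 g. Then I'll use about 24 two-step cycles, 20 seconds each at 95°C and 72°C, and look for a smaller peak before any gel selection.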